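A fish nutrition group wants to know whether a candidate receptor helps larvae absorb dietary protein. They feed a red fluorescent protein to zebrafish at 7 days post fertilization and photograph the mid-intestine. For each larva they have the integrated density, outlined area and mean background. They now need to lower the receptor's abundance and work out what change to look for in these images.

The signal exists because specialized mid-intestinal enterocytes engulf luminal contents. The same cells therefore take in morpholino dissolved in the water, and enough avoids endosomal trapping to act without a carrier. Oligo injected into the egg would be largely spent by now.

It follows that larvae can simply be soaked in 20 µM ordinary morpholino from day 6, for 24 hours before feeding and throughout the assay. Allow about 48 hours for a stable receptor.

Each image sums cargo and background, so the corrected signal is F = integrated density − area × mean background. Suppose a fraction p of the control signal comes from the cells that take up oligo, and treatment lowers their signal by a fraction k. Then F(treated)/F(control) = (1 − p) + p(1 − k) = 1 − pk. Outlining only the uptake segment brings p closest to one.

Expect a partial decrease at most, relative to control-oligo siblings. Support for soaking is still limited, so measure receptor protein locally, repeat with a second oligo, and check intake with fluorescent microspheres.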